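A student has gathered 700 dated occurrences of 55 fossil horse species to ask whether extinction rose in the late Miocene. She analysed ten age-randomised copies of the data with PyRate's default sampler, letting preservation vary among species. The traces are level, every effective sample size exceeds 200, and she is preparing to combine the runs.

**When can level traces conceal unreliable preservation rates?**
On large datasets, Gibbs sampling combined with Gamma heterogeneity (-mG) can leave individually stable replicates far apart. Removing -mG brings Gibbs estimates into close agreement with Metropolis-Hastings.

**Does her analysis have that combination?**
No. She used the default sampler, which is Metropolis-Hastings, on only 55 species. She can keep -mG and read her diagnostics normally.

**What should she do next?**
She should make the routine check that replicates agree, pool them after burn-in, and examine late Miocene extinction rates with their credible intervals.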